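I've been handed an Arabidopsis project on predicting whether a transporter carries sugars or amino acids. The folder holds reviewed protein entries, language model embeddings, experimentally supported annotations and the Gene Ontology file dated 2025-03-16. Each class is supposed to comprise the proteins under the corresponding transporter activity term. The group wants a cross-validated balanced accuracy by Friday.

My labels will rest on two claims: that a protein has a function, and that this function is a kind of transport. Evidence codes cover only the first. The second comes from is_a links, and this file wrongly puts glutamate-gated ion channels (GO:0004970) below amino acid transporters (GO:0015171). A correctly annotated plant glutamate receptor-like channel could therefore become a false training example.

So I'll start by printing both roots and their descendants, with definitions and directly annotated proteins. Wherever a term contributes proteins, I'll ask whether the substrate itself crosses the membrane. If it doesn't, I'll follow the path upwards, find the bad link and exclude that whole branch. Then I'll match direct annotations to the surviving terms, keeping proteins with separate, valid transport support. A family table should show the amino acid permeases still present.

I expect few labels to change here, and accuracy may barely move, so the definitions must decide. If I also try dropping statistical outliers, I'll do that within training folds only, because removing awkward test proteins would flatter Friday's number.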